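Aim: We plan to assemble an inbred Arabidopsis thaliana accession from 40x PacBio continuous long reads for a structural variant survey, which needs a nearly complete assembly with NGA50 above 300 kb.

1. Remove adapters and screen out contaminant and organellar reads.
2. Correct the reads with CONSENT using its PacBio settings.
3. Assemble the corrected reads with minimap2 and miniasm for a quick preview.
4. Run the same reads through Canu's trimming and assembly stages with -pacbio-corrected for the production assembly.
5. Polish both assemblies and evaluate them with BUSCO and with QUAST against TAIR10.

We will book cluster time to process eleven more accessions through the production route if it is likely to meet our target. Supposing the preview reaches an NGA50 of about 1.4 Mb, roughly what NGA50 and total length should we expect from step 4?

A preview NGA50 of 1.4 Mb tempts me to expect the same or better from Canu, with a total near 120 Mb. But minimap2 and miniasm can assemble even raw reads, so their success shows that length and coverage are adequate while saying little about how accurate CONSENT has made them.

Canu is stricter. With -pacbio-corrected, it by default accepts overlaps differing by about 4.5%. Both reads contribute errors, so each needs to be roughly 98% accurate. Continuous long reads begin at around 85 to 90%, and I think there is a substantial risk that CONSENT leaves a few percent error, including poorly corrected stretches. Two reads with 3% error apiece would differ by nearly 6% and fail to overlap.

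That makes the 40x less reassuring. What counts is the depth left within Canu's threshold, and adding reads that miss it contributes almost nothing. Trimming cuts away sequence unsupported by acceptable overlaps, so usable coverage could fall to a small fraction of the input. The assembly would then lose whole regions as well as continuity, and polishing would not restore them.

Other explanations for a poor result worry me less. Inbreeding largely removes heterozygosity, and contaminant and organellar reads are screened out. Real differences from TAIR10 will break alignments and cap NGA50, but the preview has already reached 1.4 Mb under that handicap.

For step 4 as written, I therefore expect an NGA50 below the target, on the order of 100 kb or less, and a total well short of TAIR10's 119 Mb, perhaps 60 to 100 Mb. If less than half the reference aligns, QUAST will report no NGA50 at all. I am moderately sure of the direction and much less sure of the numbers, because reads just accurate enough to pass could give a nearly complete assembly at megabase scale.

I would not book the eleven accessions on this preview. I would make the production route Canu's full pipeline, including its own correction of the screened raw reads, and book the time once this first accession meets both the length and NGA50 targets that way.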